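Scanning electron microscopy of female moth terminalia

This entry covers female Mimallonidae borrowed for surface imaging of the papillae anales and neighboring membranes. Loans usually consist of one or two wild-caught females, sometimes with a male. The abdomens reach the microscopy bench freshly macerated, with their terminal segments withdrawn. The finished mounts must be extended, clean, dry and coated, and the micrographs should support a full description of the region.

Photograph the retracted terminalia under a light microscope before any cleaning. Pouches beside the papillae may hold loose setae, apparently from a male, and extension alone can expel most of them.

1. Photograph any male's easily shed genital setae, because they are your reference. Use separate tools and dishes for each sex to prevent contamination.
2. Submerge the unbrushed female in clean water and take dorsal and ventral focus stacks. Make them publishable, since this state cannot be restored.
3. Record pouch fullness on the animal's left and right, because uneven filling can mimic asymmetry.
4. Extend slowly, saving expelled material by side, so that its source stays known.
5. Repeat both views to reveal losses.
6. Compare saved setae with those of both sexes in length, thickness and shape. A match suggests transfer without proving it.
7. Now clean, dry and coat. Search exposed pouch walls for sockets, which would suggest local growth.

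This precaution rests on one female, so let your paired images show whether it mattered. If no pouches or lodged material appear, prepare the mount routinely.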